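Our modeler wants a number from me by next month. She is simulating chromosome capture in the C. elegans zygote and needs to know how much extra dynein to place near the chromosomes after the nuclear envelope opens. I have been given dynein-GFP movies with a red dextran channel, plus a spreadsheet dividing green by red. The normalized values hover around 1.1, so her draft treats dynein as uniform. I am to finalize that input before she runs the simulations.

I cannot pass along 1.1, because its denominator is not a passive baseline. Dextran accumulates in the zygote's spindle region after envelope breakdown. As a matter of arithmetic, a true 1.6-fold rise divided by a 1.5-fold tracer rise gives about 1.07. We could be deleting the very dynein pool that her capture times depend on.

Another dextran size would probably repeat the problem, since the sizes accumulate almost together. I need different chemistry, and polyethylene glycol (PEG) is the first choice because it appears simply to equilibrate.

1. I will plot the old channels separately. If both rise above their starting embryo levels, the flat quotient is hiding enrichment. The green curve can serve as a provisional input.
2. I will order nonreactive PEG with a rhodamine label, taking 20–40 kDa as an initial guess, inject gonads, and wait a minimum of three hours.
3. I will film it without tagged dynein. Pronuclei should be dark beforehand, and the spindle-to-cytoplasm ratio should end up around one, agreeing with separate free-GFP embryos. PEG's record is short and this correction is not formally validated, so a clear excess sends me to another dye or polymer.
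4. I will record dynein and PEG together, align the movies on tracer entry, and measure mean spindle intensity S(t) with the centrosomes excluded.
5. For each color, I will compute N(t) = S(t)/B, where B is the embryo's mean before the pronuclei grow. If those frames are missing, both colors get concurrent cytoplasm as their denominator.
6. From the PEG plateau onward, I will calculate E(t) = N_dynein(t)/N_PEG(t), expecting a peak roughly two to four minutes after breakdown. If E differs greatly from N_dynein, I will revisit the tracer.

She will receive both curves and their spread across embryos, with E − 1 as the fractional excess over passive entry. I will tell her to treat it as a local surplus, since it does not establish specific binding sites.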